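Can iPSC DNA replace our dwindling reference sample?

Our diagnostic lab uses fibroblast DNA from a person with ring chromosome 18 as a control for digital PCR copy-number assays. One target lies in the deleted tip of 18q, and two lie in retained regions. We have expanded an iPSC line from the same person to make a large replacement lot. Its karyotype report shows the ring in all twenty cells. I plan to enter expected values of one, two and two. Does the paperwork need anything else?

It needs values measured on the new lot itself. Exchanges between sister chromatids can leave rings interlocked or dicentric, so they break during division. An iPSC ring may therefore have shed your supposedly retained targets while still looking like a ring. Banding also examines only dividing cells, whereas your tube contains DNA from the entire culture.

Pool and mix the lot, then send an aliquot for a copy-number array with SNP probes. Compare all of chromosome 18 with the fibroblast profile. For each target's segment, calculate mean copies as C = 2 × 2^L, where L is the log2 ratio, using regions of known dosage to judge noise and correct compression. A corrected ratio of −0.3 would mean about 1.6 copies, which is unsuitable for a two-copy control.

Examine the genotypes too. Two copies without heterozygosity along the whole chromosome indicate that the normal homologue has doubled and replaced the ring.

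Enter one, two and two only if the lot fits those values within noise. Every future expansion needs its own qualification.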